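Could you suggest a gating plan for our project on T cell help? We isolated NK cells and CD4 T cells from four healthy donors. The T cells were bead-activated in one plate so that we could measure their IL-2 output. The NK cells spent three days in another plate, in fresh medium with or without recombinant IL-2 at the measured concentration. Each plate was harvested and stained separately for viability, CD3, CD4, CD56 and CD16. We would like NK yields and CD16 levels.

Use the conventional CD3−CD56+ gate. It becomes unreliable when NK cells have been cultured in direct contact with activated T cells, because they can then acquire CD3 and show dim CD4, and strict exclusion throws real NK cells away. Your NK cells had their own plate and received only recombinant cytokine, so they had no activated T cell partners to take those proteins from. You do not need a tracking dye or a widened gate.

1. Gate lymphocytes by scatter, leaving room for cells enlarged by IL-2, and select live singlets.
2. Set the CD3 boundary with your usual controls, such as a fluorescence-minus-one tube, and take CD3-negative, CD56-positive events.
3. Multiply their fraction of live cells by the total live count for the well. Divide by the number of NK cells seeded to obtain the yield.
4. Record CD16 frequency and median intensity within that gate, and compare treated with untreated wells donor by donor.

Any distinct CD3-positive population in the NK plate is most likely T cells carried over from the isolation, and you should exclude it as usual.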